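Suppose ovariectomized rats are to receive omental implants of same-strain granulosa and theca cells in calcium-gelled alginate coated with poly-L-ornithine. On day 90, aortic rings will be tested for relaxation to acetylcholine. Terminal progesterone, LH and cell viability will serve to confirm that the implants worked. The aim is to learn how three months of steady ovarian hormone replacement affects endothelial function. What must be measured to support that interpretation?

Start with how the exposure arises. In some implants of this design, estradiol declines from about day 40–60 onward, yet progesterone stays constant, LH stays suppressed and most cells live. Steady and declining estradiol can therefore pass the same terminal checks, and weak relaxation could be wrongly attributed to steady replacement.

It follows that estradiol itself must be measured. One final value is insufficient, because even a fallen level exceeds that of untreated rats. Nor can another lab's curve substitute, since labs get different results. Hence, sample estradiol and progesterone weekly through day 90, with empty-capsule rats defining the floor and ovary-intact rats the normal range. Inspect explants for mineral too, as calcification is the probable, though unconfirmed, cause.

Next, the same design holds estradiol steady when gelled with strontium. An isolated decline over several weeks therefore points first to the gel, with or without deposits. Test this by changing only the crosslinker to strontium chloride, after establishing its concentration and gelling time. Drifting progesterone, or decline under both ions, redirects attention to the cells and their oxygen supply.

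Accordingly, run the aortic experiment with calcium if estradiol holds, and with strontium if that removes a decline.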